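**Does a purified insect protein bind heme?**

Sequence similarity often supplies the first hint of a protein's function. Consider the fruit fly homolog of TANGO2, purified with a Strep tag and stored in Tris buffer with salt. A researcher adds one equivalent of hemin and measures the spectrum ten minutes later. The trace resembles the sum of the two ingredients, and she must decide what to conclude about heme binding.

This result is inconclusive. Ferric hemin can take over four hours to produce a Soret peak with TANGO2-family proteins, while reductant can speed and amplify the response. Evidence across species is sparse, so measure the timing directly.

Incubate 10 µM each of protein and hemin, with and without 5 mM fresh dithiothreitol, in darkness at 20 °C. Scan initially, at 30 minutes, and hourly for six hours. Subtract equally aged, buffer-corrected protein-only and hemin-only controls for each condition, and watch near 412 nm. Complete this comparison before titrating or reporting no binding.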